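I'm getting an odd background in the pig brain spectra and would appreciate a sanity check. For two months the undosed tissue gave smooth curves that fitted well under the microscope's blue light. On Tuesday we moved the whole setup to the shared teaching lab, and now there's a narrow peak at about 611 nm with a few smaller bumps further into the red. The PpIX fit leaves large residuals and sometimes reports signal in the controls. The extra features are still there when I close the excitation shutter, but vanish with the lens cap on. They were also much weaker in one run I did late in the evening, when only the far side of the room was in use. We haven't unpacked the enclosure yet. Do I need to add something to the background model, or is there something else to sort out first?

Sort out the room light first, and leave the model alone. A narrow 611 nm peak with smaller red features is characteristic of the europium phosphor in fluorescent ceiling lamps. It persists with the shutter closed, disappears with the cap on and weakened when your side of the room was unused, which all fits. The smaller features overlap PpIX emission, explaining the false positives.

1. Close the excitation shutter and record with the room lights on, then off. The peak should disappear, and you may also see a mercury line at 546 nm if your filters pass it.
2. Unpack the enclosure, or use blackout cloth around the sample and objective. Cover the eyepieces too.
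3. With the room lights on, check that a shutter-closed spectrum matches a lens-capped one at your longest exposure.
4. Rerun undosed tissue with the original model and confirm that the residuals are back to normal.

If some light still gets in, subtract a shutter-closed spectrum taken immediately before each measurement, with the same exposure and the sample in place. Exposures in multiples of 100 ms average out mains flicker.

Flag everything collected since Tuesday. You may rescue those runs by fitting a measured room-light spectrum as an extra component, provided the controls return to zero, but repeat any weak-signal measurements that matter.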